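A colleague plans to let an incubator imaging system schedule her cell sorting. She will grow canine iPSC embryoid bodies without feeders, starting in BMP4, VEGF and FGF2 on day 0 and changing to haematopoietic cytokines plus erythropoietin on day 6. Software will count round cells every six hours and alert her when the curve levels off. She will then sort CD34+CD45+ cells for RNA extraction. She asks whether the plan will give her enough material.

The alert is tied to the wrong population. With this protocol, the round-cell curve climbs until about day 18, by which time it represents almost nothing but erythroid cells. Her double-positive cells belong mainly to days 6–7 and are below detection by day 9, although CD45+ cells persist. More frequent imaging cannot correct that mismatch.

She should book the sorter for day 7 and use the images to note the first round cells, expected about a day earlier. To get more material, she should plate more wells. As a first attempt, she can save the floating cells at the medium change and combine them with the dissociated adherent layer. Recovery and potency after sorting are uncertain, so she should measure recovery before promising an RNA yield.

The timing seems to rest on a single efficient line. She can check hers by counting viable double-positive cells in replicate wells daily on days 5–9 and at the alert, with canine-reactive antibodies and isotype controls. Unless those counts favour another day, I recommend replacing the automatic trigger with a day 7 sort.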